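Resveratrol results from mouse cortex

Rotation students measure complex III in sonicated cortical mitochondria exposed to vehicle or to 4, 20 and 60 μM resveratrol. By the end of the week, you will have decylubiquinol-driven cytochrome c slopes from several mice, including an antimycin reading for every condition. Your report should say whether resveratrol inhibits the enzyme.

1. Show the uninhibited slope, the antimycin slope and their difference on shared absolute axes. Resveratrol's redox chemistry may accelerate the blocked reaction alone, which matching doses cannot correct.
2. Estimate each slope's change from that mouse's vehicle, with confidence intervals across mice, because noisy totals can look unchanged.
3. Identify what narrowed the gap. A sinking total over constant background supports inhibition, whereas rising background beneath a constant total suggests interference.
4. Verify with oxygen uptake before blaming or clearing the enzyme, because side reactions can mimic or mask inhibition.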